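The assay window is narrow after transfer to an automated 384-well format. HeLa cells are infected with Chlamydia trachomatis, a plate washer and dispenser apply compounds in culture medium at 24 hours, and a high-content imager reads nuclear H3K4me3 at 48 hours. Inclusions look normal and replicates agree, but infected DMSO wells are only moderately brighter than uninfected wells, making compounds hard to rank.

Suspect the medium exchange, which alone can partly suppress late hypermethylation. Because every well is refreshed, the DMSO controls stay comparable while concealing the loss.

Program the washer and dispenser to skip some infected and uninfected columns. A wider window there points to the exchange. If so, transfer concentrated stocks directly into the existing medium, mix gently, and verify that DMSO wells now match the skipped wells, since this remedy needs local validation. Where replacement is essential, apply it equally to compound and DMSO wells and retain untouched columns on every plate.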